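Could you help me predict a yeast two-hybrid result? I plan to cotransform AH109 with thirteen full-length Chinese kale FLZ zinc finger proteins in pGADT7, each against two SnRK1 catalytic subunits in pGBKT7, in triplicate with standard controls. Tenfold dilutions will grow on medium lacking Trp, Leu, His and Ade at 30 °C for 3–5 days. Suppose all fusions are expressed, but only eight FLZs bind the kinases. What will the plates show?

My first thought is whether an FLZ prey could switch on the reporters without the kinase. It already carries an activation domain, so it would only need to reach the promoters, through DNA or the GAL4 DNA-binding domain. But the FLZ finger is a protein interaction module, and it would have to drive both HIS3 and ADE2 from different promoters strongly enough to sustain growth. That seems unlikely, and prey paired with empty pGBKT7 would expose it.

Next I consider what else the baits do. SnRK1 is related to yeast Snf1, which regulates transcription, so a tethered kinase might activate weakly by itself. To hide the pattern, it would have to overcome adenine selection as well as the somewhat leaky histidine selection. I don't expect that, and bait with empty pGADT7 tests it directly.

Then I go through the medium and handling. Ordinary yeast nitrogen base supplies zinc for the fingers, nothing listed chelates it, and 30 °C is reasonable for these proteins. Glucose keeps Snf1 quiet, but AH109 lacks its own GAL4 and GAL80, and the assay routinely works on glucose. The inoculum does bring stored or carried-over histidine and adenine. That buys a few divisions and perhaps a film in the densest spot, far short of colonies down a dilution series.

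So I expect the plates to follow the binding. The eight binding FLZs should grow on the quadruple dropout within 3–5 days with each kinase they bind, giving sixteen positive pairs if all bind both. Stronger pairs should give cream colonies through several dilutions, while weaker ones may be slower, pinker and limited to denser spots. The other five FLZs and the negative controls should show no real growth, the positive control should grow well, and every cotransformant should grow on medium lacking only Trp and Leu.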